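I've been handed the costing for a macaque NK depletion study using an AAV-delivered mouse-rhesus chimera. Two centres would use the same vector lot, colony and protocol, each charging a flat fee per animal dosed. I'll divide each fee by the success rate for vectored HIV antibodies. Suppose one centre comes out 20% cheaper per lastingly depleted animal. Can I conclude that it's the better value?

I'm importing a rate from a different class, which can drag a prediction toward that class, as when ordinary mice lead one to expect far too much marble burying from mothers with pups. HIV antibodies can greatly overstate a chimera's risk of failure, probably because they're so heavily mutated. Mouse variable domains can in fact sustain months of depletion without immunosuppression.

To change my answer, though, that error would have to affect the centres unequally. With the same vector, colony and protocol, one rate divides both fees and cancels from their ratio. Both costs may be inflated, but the 20% difference survives whatever the true rate is. I'll do the calculation as planned and recommend the cheaper centre.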